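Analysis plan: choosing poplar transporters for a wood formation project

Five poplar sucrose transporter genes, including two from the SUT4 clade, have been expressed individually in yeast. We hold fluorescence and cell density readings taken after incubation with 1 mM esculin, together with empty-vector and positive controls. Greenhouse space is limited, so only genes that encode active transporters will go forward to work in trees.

The obvious rule would discard every clone that matches the vector. However, 1 mM esculin can leave active, low-affinity carriers entirely undetected, whatever the positive control does. We will therefore retest negatives at 8 mM and pH 5. A clone will advance if it reproducibly exceeds its matched vector and 20 mM sucrose inhibits uptake more than glucose or sorbitol does.

Experience with this adjustment varies between laboratories, so we will check it for poplar across 1, 2, 4 and 8 mM. Remaining negatives will be classed as unresolved pending radiolabelled sucrose uptake.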